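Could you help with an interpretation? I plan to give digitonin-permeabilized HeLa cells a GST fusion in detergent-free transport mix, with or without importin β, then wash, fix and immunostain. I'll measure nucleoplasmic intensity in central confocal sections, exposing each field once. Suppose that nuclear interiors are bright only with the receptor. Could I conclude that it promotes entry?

Bleaching is the usual worry, but single exposures give it little chance to distinguish your samples.

Your protein does cross a large surface, where weak contacts can together withstand washing. Beads holding vesicles retain added RNA this way, obscuring how much really gets inside. Cytoplasmic remnants likewise hold cargo, which depresses nuclear-to-cytoplasmic ratios and is the reason for adding 0.01% Triton X-100 to such assays.

To mislead you, though, that cargo would have to contribute to your positive signal. It may well be there, but it lies outside the region you measure and cannot make a nuclear interior bright. Keep your detergent-free mix and image both samples at identical settings. That result would show that importin β promotes entry.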